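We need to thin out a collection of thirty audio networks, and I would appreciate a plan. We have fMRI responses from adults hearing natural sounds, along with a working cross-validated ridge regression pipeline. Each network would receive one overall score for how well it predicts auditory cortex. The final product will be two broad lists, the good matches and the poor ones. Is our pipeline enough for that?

Yes, it is. The choice of metric causes trouble in these data when you ask which layer belongs to which region. Regression and representational similarity analysis each give reproducible group-level answers to that question, yet agree only weakly, so such maps need both.

Your product is a broad sorting of whole networks. In auditory fMRI, overall network scores largely agree between the two metrics, which makes one of them a reasonable guide.

1. Extract time-averaged activations for the same sounds from all thirty networks.
2. Fit your ridge models with identical voxels and cross-validation splits throughout, keeping any selection of layers or penalties separate from the test sounds.
3. Summarise held-out, noise-corrected explained variance over auditory cortex in each participant, and average across participants to obtain one score per network.
4. Bootstrap over participants to show the sampling uncertainty in those scores.

State that the scores come from regression, and go ahead with your two lists using the pipeline you have.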